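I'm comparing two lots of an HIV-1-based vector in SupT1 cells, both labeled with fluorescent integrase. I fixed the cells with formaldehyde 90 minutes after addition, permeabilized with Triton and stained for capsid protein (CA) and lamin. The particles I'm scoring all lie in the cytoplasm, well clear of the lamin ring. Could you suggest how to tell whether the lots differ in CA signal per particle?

Your existing slides should do the job. CA staining in SupT1 becomes misleading when complexes are inside the nucleus, where a CPSF6 coat excludes antibodies and both PF74 and methanol are needed to expose them. Your particles are cytoplasmic, so formaldehyde and Triton are appropriate. Adding PF74 would only risk disturbing the capsids.

1. Image both lots with identical settings, avoiding saturation. Include cells without vector to establish background.
2. Detect particles in three dimensions from the integrase signal, so that those with little CA stay in the analysis.
3. Subtract local background and record each particle's mean CA intensity.
4. Measure glass-bound virions from each lot too. This tells you whether a difference was already there before uptake.
5. Compare the distributions, both raw and divided by each lot's virion average, across independent transductions.

At this early time, some spots will be whole virions in endosomes, which hold roughly twice the CA of a released capsid. If the lots differ only inside cells, check for unequal fusion before attributing it to capsid stability.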